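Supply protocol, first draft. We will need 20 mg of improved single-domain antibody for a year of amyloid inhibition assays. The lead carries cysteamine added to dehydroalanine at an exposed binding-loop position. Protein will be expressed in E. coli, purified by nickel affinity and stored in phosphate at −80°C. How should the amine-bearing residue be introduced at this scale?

Comments. The draft defines the lead by one functional group and leaves its preparation open. Preparation, however, can determine three-dimensional structure as well as composition. This lead is a D/L mixture, possibly with a shifted loop, and either feature might underlie its advantage. The obvious economy, a lysine codon, could leave you with a year's stock of unimproved antibody.

Evidence is sparse, but lysine does not necessarily inherit the adduct's gain. Specify the chemical route:

1. Express the cysteine precursor, reduce it and desalt to 75–100 μM.
2. On a pilot portion, use 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours.
3. Add 500–1,000 equivalents of cysteamine for roughly an hour, setting final times by LC-MS.
4. Assay every larger batch, since equal masses can hide unequal epimer ratios.
5. Adopt lysine only after a side-by-side test shows the same dose response and mechanism.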